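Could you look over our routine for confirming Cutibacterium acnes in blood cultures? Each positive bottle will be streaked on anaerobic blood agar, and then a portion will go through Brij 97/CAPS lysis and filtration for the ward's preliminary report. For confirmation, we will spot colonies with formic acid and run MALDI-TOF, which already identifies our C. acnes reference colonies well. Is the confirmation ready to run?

Most people would worry about library coverage, but your reference colonies answer that.

What caught my eye was a step that dissolves one part of a sample, since these can take wanted parts with them. Two minutes in that buffer at pH 11.7, followed by filtration, can leave C. acnes unidentifiable despite its thick wall, and often Neisseria meningitidis too, reportedly through lysis. Experience differs among laboratories, so direct reports need checking for each species.

For that loss to affect confirmation, however, the cells being identified must pass through the buffer. Yours never do, because you streak from the bottle first. Go ahead as written. Incubate the plates anaerobically until colonies appear, spot them, add 0.5 µL of formic acid, let it dry, and overlay with 1 µL of matrix.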